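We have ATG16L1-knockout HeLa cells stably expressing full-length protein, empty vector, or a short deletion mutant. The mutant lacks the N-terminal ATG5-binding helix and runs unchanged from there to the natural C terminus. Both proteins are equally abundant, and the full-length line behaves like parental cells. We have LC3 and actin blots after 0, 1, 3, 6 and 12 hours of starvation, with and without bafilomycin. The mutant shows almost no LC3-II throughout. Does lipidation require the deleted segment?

A hasty result based on one faint band would confuse the amount of LC3-II with its production, since rapid destruction also leaves little behind. The calculation follows from how the band arises.

1. Band intensity depends on how much lysate was loaded. Define L as the LC3-II signal divided by the actin signal.

2. Lipidation adds LC3-II, and lysosomes remove it. Over a treatment window, L without drug equals the starting amount plus the amount made minus the amount degraded.

3. Bafilomycin blocks removal. Provided production is unchanged, L with drug equals the starting amount plus the amount made.

4. Subtraction leaves the amount degraded, so flux = L with bafilomycin − L without it. Calculate this for each line and time, using equal drug exposures.

5. Compare the mutant with both controls. If its flux and its bafilomycin-treated signal stay at empty-vector levels through 12 hours, it is making almost no LC3-II.

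6. Decide whether the failure belongs to the missing segment. That inference is unsafe when a deletion cuts into ATG16L1's seven-repeat WD40 propeller. Losing one repeat can essentially abolish lipidation and prevent FIP200 binding although its site remains. Losing the entire domain is milder, though it can delay induction by hours and depress basal turnover, which one stimulated endpoint may miss. Those patterns rest on limited evidence and reports differ, so anyone cutting that domain should compare both kinds of deletion in their own cells.

Here the deletion is at the N terminus, and the C-terminal propeller retains all seven repeats. There is no broken ring to interfere, so this question needs no additional propeller controls.

7. Confirm the result across independent replicates and take the ordinary reading. The segment is required for LC3 lipidation under these conditions, as expected for the helix that connects ATG16L1 to the ATG12–ATG5 conjugate.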